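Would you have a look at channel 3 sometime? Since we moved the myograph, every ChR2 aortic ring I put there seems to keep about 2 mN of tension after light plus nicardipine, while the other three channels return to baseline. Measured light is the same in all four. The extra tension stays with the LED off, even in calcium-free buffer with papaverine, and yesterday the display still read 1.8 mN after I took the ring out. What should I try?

That looks like a zero shift in channel 3, since 1.8 mN with no ring accounts for nearly all the extra tension. The move may have loosened or strained something.

1. Check that the transducer pin isn't rubbing, the mounts are secure and no tubing is pulling. Gently rinse off salt deposits and reseat the cable.
2. Zero with warm buffer and no tissue, recalibrate, and watch for 30 minutes, including an LED cycle.
3. Apply and remove the calibration weight several times. Failure to return to zero suggests sticking or damage, while unloaded drift suggests moisture or electronics.
4. If possible, swap inputs with a good channel. If the fault follows the unit, have its transducer serviced.

Use the other three meanwhile, and flag channel 3's data since the move, as its preload and gain may also be wrong.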